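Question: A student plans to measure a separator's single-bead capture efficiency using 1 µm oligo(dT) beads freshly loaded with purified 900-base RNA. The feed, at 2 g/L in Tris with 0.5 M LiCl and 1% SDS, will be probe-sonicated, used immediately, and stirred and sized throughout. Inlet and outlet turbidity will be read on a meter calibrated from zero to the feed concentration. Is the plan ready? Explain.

Model answer: Such a cloudy feed might be feared to overload the meter, but the calibration spans the whole range.

The result also depends on each particle being one bead. Merged units masquerade as individuals, much as overlapping clusters of neural responses probably make two encoded variables look like one. With beads, the error requires a liquid in which they stick. Deionized water is one: RNA-loaded beads reach 3–6 µm there within minutes despite stirring, and their easier capture flatters the separator.

This feed, however, is in high-salt buffer with SDS, where such beads remain near 1.1 µm even at 4 g/L, whatever salt screening alone would suggest. It is half that concentration and freshly dispersed. The student should run the plan as written and report the result as single-bead capture in that buffer.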